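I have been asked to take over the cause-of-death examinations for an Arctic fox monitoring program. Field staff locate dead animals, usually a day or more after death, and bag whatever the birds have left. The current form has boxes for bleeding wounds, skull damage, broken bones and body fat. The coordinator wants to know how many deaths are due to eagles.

A day is plenty of time for birds to eat the wounds, so this form will probably undercount. What might last? If the fox bit its attacker, feathers could still be behind its teeth.

That makes the mouth my first job, and it has to happen before bagging. I'll ask staff to note whether the jaws are closed, since that makes later entry less likely, then check teeth, cheeks, tongue and throat. They should photograph feathers in position, use clean forceps and pack them dry, away from ground finds. Foxes eat birds, so I need proper identification.

At the bench I'll swab wounds for DNA, then skin, concentrating on the nape and shoulders. I mustn't let an unbroken skull dismiss an eagle, or cut ribs convict a mammal, because eagles sever ribs while feeding.

I'll count hemorrhagic talon wounds as eagle kills, and eagle feathers in the mouth as probable if nothing implicates another killer. Feeding traces alone stay undetermined, and featherless mouths settle nothing. These criteria are unvalidated, so I'll compare them with tracks and photographs and give totals both with and without the probables.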